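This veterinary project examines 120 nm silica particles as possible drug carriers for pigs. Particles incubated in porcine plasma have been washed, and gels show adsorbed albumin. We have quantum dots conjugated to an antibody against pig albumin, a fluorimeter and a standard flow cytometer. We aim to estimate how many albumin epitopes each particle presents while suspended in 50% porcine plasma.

The primary outcome will be saturation labelling measured in plasma. We anticipate only 5–20% of the buffer fluorescence, even after free albumin is removed, so staining in buffer alone could greatly exaggerate exposure. This expectation rests on few targets and must be checked for pig plasma.

1. We will deplete plasma of albumin and measure what remains, since residual albumin would compete for antibody and mimic reduced access.

2. We will raise particle concentration until side scatter separates from the blank. Each event will intentionally contain many particles, because single ones are lost in noise. Probe-only media will define thresholds, and particle concentration, flow and detector settings will then stay fixed.

3. We will confirm that one twentieth of the buffer signal is distinguishable from background.

4. We will run separate probe titrations in buffer and 50% depleted plasma, agitating for one hour at 37 °C and acquiring without a wash.

5. We will fit background-subtracted means to F = Fmax·cʰ/(Kʰ + cʰ), where c is probe concentration, K is the half-saturating concentration and h is the Hill slope, and compare the plateaus, Fmax.

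6. We will calibrate by measuring washed, labelled particles on both instruments, using dot standards from the same batch. At about one antibody per dot, dots per particle at saturation approximate accessible epitopes.

7. We will expose particles to depleted plasma, wash them and label in buffer. Recovery will show that the epitopes stayed. Otherwise, we will look for protein exchange or further adsorption on a gel.

8. We will label in buffer, wash and measure in plasma. Preserved fluorescence will exclude quenching and detection artefacts.

If both controls match buffer and depletion is adequate, we will attribute the reduction to hindered binding. Screening by loosely associated proteins will remain an inference, and counts will be reported as semi-quantitative averages that do not establish uptake.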